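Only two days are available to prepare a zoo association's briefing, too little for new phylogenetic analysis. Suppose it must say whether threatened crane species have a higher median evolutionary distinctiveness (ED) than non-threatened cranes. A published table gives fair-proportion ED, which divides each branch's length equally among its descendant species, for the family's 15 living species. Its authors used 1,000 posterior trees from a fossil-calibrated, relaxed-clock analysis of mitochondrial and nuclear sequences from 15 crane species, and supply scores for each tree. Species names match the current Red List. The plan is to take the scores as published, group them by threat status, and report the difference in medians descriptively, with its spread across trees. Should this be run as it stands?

The first thing I wonder about is the scope of the tree. Fair-proportion ED is often calculated across a whole class, and scores depend on which relatives are included. Missing cranes would matter, because their sisters would inherit branch length that ought to be shared. But we have all 15 living species, and the names match the Red List, so there are no gaps or awkward splits to resolve.

What about cutting the family off from the other birds? That drops the branches below the cranes' common ancestor. Each of those branches is ancestral to all 15, though, so it would add exactly the same amount to every score. Both medians would rise equally and their difference would stay put. A ratio would change, as would a comparison with other birds, but we're reporting neither.

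Then the branch lengths need to represent time, or we could mistake fast molecular evolution for distinctiveness. A fossil-calibrated relaxed clock provides that. An error in the overall timescale would stretch the difference without changing its sign, while uncertainty in relationships and relative dates is represented, under that model, by the 1,000 trees. Since we have scores for each tree, the planned spread just means taking the difference in medians 1,000 times, which is easily done in two days.

The groups are small, of course, and the smaller can hold at most seven species, so its median rests on one or two values. Close relatives also share branches, so their scores aren't independent. Those points would matter if we were testing whether distinctiveness predicts extinction risk in general. Here we're describing every living crane, so there is no sampling of species to correct for. And if the differences straddle zero, that is still a usable answer, namely that the trees don't settle which group is higher.

I can't see anything a new analysis would need to repair. Let's run it as it stands and give the briefing the difference in medians with its spread across trees.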